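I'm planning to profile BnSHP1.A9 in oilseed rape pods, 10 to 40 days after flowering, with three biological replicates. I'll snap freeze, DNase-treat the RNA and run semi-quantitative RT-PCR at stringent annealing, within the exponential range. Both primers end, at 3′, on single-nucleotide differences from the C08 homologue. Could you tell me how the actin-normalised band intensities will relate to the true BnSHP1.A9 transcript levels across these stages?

The first concern is whether the closely related C08 transcript contributes to the band. A single 3′ mismatch can leak, and once extended it produces a perfectly matched template for that primer. Here, however, a C08 molecule must be misprimed at both ends before it amplifies efficiently. If each mismatch reduces extension by roughly ten to a hundredfold, the combined discrimination is roughly a hundred to ten thousandfold. C08 would have to be far more abundant than A9 to distort the profile, which is unlikely for homoeologues expressed in the same tissue unless A9 is nearly silent. This assumes ordinary Taq, since a proofreading polymerase can remove the discriminating bases. Sequencing across an internal difference would confirm the product's identity.

The second concern is the reference. Between 10 and 40 days, pods shift from growth towards lignification and seed filling, so actin need not remain a constant fraction of the RNA. A drift of roughly twofold could create or conceal a subtle trend, but would not erase a strong developmental change. Similar actin bands from equal RNA inputs would be reassuring, and a second reference would help if small differences matter. Snap freezing, DNase treatment and exponential-phase sampling already address the main handling and amplification errors.

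The normalised intensities should therefore track relative BnSHP1.A9 transcript abundance across the stages, rising and falling with it and containing little C08 signal. They should identify the overall trend and any pronounced peak, although fold changes will be approximate and differences below about twofold will be hard to resolve on a gel. The values describe abundance relative to actin averaged over the sampled pod tissue, rather than absolute copy numbers or expression within the valve margin alone.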